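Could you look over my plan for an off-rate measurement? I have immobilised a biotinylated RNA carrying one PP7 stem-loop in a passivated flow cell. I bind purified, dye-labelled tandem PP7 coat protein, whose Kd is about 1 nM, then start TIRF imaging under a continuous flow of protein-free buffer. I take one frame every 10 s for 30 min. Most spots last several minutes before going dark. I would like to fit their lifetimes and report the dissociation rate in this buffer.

Your plan is sound, and you can keep the 10 s interval.

Slow imaging misleads when bound protein leaves between frames and another labelled molecule takes its place. That happens in living cells, where tandem PP7 coat protein can stay on a loop for only a few seconds and the cytoplasm keeps supplying replacements. Your flow of protein-free buffer removes that supply. A spot lasting minutes is therefore one molecule, and your frames sample its lifetime well.

1. Select protein spots that coincide with RNA in the first frame, and record when each disappears.
2. Treat spots still present at 30 min as censored observations.
3. Check that the survival curve is roughly exponential. If so, estimate the loss rate as the number of disappearances divided by the total time all spots were observed.
4. Run the usual bleaching control by repeating at several laser powers and extrapolating the loss rate to zero power.

Report the result as the off-rate in your buffer at your temperature. Residence time in cells would need its own measurement.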